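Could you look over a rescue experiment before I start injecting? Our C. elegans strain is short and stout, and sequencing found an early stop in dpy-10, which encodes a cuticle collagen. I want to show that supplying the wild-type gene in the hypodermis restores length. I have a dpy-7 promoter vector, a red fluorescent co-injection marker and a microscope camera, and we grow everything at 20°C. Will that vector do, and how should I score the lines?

Most people would try the dpy-7 vector first, and here they would be right. The time to hesitate is when the protein being restored is a Smad. In that case, dpy-7 and rol-6 can yield no length rescue despite working in hypodermis, so one starts with elt-3 and retests failed constructs together with pharyngeal expression. Your gene encodes a cuticle collagen, which is just the kind of product these promoters normally supply. You can go ahead with an ordinary rescue.

1. Clone wild-type dpy-10 behind the dpy-7 promoter and sequence the insert. Keep small introns, and leave the protein untagged unless you can verify that the tag preserves function.
2. Put the same cassette under its native promoter to establish how much rescue is attainable.
3. Inject each plasmid with your red marker, and make marker-only controls.
4. Establish several independent lines per construct. Pick fluorescent larvae, because choosing adults invites selection for size.
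5. Collect eggs over a short laying period and raise carriers and their non-fluorescent siblings together at 20°C.
6. Photograph both groups at 96 hours and again once all are laying, around 120 hours. Trace each animal's midline, and rely on the later measurement if the groups mature at different rates.
7. For each line, calculate percentage gain as 100 × (red mean / non-red mean − 1).

Labs do not always get the same results from a given promoter, so check your gains against the native-promoter lines. If neither construct rescues, examine the cassette, the array dose and whether the stop really causes the phenotype. If the dpy-7 lines are consistently longer and the marker-only lines are not, you can report that hypodermal expression of dpy-10 rescues the length defect.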